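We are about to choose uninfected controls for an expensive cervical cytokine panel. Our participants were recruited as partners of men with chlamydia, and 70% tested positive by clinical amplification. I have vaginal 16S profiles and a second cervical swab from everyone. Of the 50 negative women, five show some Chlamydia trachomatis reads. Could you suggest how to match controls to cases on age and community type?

Settle those five women's status before matching, because most may well be infected. At your prevalence, a test with 95% sensitivity leaves about a tenth of negatives infected. Its excellent detection limit cannot help when sampling misses the organisms.

Extract their second swabs separately and run replicate chlamydial qPCR. Evidence on confirmation rates is sparse, so check background positivity using blanks and women negative by both methods. Reassign confirmed women as cases, saving their original labels for a sensitivity analysis. Then match within community type by nearest age.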